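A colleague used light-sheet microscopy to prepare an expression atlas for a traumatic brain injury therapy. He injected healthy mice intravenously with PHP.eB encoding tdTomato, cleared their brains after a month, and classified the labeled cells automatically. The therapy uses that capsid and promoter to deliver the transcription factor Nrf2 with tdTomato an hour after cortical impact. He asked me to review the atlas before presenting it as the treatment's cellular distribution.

A cell appears in such an atlas only if vector reaches it, expression becomes bright enough, and the cell survives until fixation. Trauma changes the vessels governing the first event, and Nrf2 could influence all three. Imaging an entire brain improves sampling, but these brains experienced neither the impact nor the cargo.

I recommend rebuilding the atlas from injured mice given the Nrf2 vector intravenously, at the treatment dose, one hour after impact. Run injured and healthy reporter groups beside them. Add collections around days 3 and 7, when short-lived vascular or astrocytic expression may be visible.

Validate the classifier against cell-type and cargo staining, using conventional sections if antibodies penetrate poorly. Report cells per cubic millimeter and percentages for the contusion, its margin and the opposite hemisphere. Reserve uncleared tissue to test nonfluorescent populations for vector genomes and vector-derived RNA.

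Cargo can change a cell type's share many times over, although that is not established for Nrf2. The two injured groups will show whether it happens here.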